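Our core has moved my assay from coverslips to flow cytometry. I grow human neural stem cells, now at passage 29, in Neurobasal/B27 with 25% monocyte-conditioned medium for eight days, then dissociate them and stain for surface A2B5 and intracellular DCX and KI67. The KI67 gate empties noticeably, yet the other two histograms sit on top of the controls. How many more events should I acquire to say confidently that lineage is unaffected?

Extra events will only measure the same cultures more precisely, and those cultures may be unable to show a lineage shift. Neurobasal/B27 can mask differentiation even as cells stop cycling. Cells in their twenties of passages can also lose the A2B5 increase altogether. Both problems arise before the sample reaches the cytometer.

Spend the instrument time on a new run with stock below passage 10, grown side by side in KnockOut DMEM/F-12 and Neurobasal, each containing 2% B27. Split a single supernatant across both at 5%, 12.5% and 25%. Include dose-matched medium incubated without cells and an established differentiation inducer. Harvest on day eight, keeping dissociation and gating consistent.

Treat independent cultures as your replicates, and analyse each gate with percent positive ~ conditioning × basal medium × dose + (1 | experiment). Look at the interactions, since equal baselines can conceal unequal responsiveness.

The medium effect is a preliminary finding with no known mechanism, which is why you need both arms. Call these markers unaffected only if young cells respond to the inducer, but not the supernatant, in both.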